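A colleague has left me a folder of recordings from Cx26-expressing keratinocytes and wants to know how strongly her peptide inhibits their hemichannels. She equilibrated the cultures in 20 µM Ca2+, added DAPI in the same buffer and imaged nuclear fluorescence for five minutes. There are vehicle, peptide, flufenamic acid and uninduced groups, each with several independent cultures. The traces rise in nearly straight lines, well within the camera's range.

Does 20 µM matter here? It would if she had restored Ca2+ and integrated a calcium indicator's signal. In keratinocytes, much of that area comes from a delayed wave, possibly released from internal stores, which can be lost after such a low preincubation. But she measured DAPI entering at constant external Ca2+. The dye passes through open channels and brightens on binding DNA, so its signal needs no Ca2+ wave. Her buffer is simply keeping the channels open, and the ordinary slope analysis applies.

I will subtract image background, average the nuclei within each culture and fit fluorescence against time. The uninduced slope estimates uptake unrelated to the induced channels. Fractional inhibition is therefore 1 − (peptide slope − uninduced slope)/(vehicle slope − uninduced slope).

Flufenamic acid should bring the slope down toward the uninduced value, which would support attributing the uptake to hemichannels. I will calculate uncertainty with cultures as the replicates and send her the estimate. Nothing needs repeating at a different Ca2+ concentration.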